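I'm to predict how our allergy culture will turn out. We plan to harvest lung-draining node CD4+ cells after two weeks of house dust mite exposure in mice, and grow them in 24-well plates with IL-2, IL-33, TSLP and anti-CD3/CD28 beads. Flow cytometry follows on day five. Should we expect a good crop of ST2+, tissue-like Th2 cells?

These cells will have had their antigen signal in the body, and we'd be delivering it again alongside the cue for their next stage. Cues that normally come in sequence don't necessarily cooperate when given together, so the familiar one can't be treated as neutral background.

The beads repeat what the allergen did. In Th2 cells primed by Heligmosomoides polygyrus, anti-CD3/CD28 reduces ST2+ frequency and number even with IL-33 present. With no known mechanism, I can't be sure this extends to mite priming, but I suspect a poor crop, which we might misread as unresponsiveness to IL-33.

I'll split the cells between wells with and without beads, giving both 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, and keep an IL-2-only control. Worm-primed cells need no IL-4 or anti-IFN-γ, and benefit from TSLP only with IL-25, so I'll test that pair separately at 25 ng/mL each. If I'm right, the bead-free IL-33 wells should contain more GATA3+ST2+FOXP3− cells.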